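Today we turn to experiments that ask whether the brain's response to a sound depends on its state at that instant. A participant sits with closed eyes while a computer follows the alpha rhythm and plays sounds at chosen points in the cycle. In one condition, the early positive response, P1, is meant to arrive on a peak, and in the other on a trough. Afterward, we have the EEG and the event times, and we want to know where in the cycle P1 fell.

Most people would apply a zero-phase band-pass and a Hilbert transform. Unfortunately, that mixes in signal from after P1, including the large later response that both conditions share. You can find a perfect half-cycle separation at onset and see most of it vanish some 60 ms later. The correct onset values did not protect you, and the collapse is no evidence of bad aim. Probably the later response has leaked backward and outweighed the rhythm.

So let us build the experiment around an estimate that uses only the past.

First, obtain the individual's alpha frequency, f, from an eyes-closed spectrum with the 1/f background removed. Obtain P1 latency, L, in seconds, from sounds at random phases with the eyes open.

Second, call the peak 0° and aim the onset at the desired P1 phase minus 360° × f × L, modulo 360°.

Third, and this matters most, apply the endpoint-corrected Hilbert transform to two raw windows, one finishing at onset and one at L. Move each into the frequency domain, remove the negative frequencies, and double the positive ones. Multiply by the complex response of a causal filter passing 0.75f to 1.25f. Transform back and read the closing sample's angle.

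Fourth, assess your aim at onset. Average exp(i × (measured − target)) over trials, in radians. The angle gives bias and the length gives consistency. Remember that reusing the triggering algorithm flatters both.

Fifth, report the causal phases at P1, which should be nearly opposite.

Finally, plot both estimates over time, looking for an amplitude dip and sudden swing, especially in the trough condition. Then add the average random-phase response to muted trials and analyze those both ways. If the zero-phase estimates merge there, simple addition suffices. We still lack ground truth about resetting, since a lagging causal filter mainly tells us where the earlier rhythm was going.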